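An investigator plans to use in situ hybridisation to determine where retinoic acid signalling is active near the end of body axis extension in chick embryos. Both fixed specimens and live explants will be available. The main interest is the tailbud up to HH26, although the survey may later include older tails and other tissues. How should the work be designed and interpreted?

**1. Most people would first probe for RARβ. Why does that fall short here?**

RARβ is the standard retinoic acid (RA) target, but it stains the HH24/25 chick tailbud weakly while signalling is active. Used alone, it invites a false negative. Including trunk neural tube as a positive control does not solve this. Staining there demonstrates a working probe, whereas the investigator needs a gene that reports RA sensitively in the tailbud itself.

**2. How should the tailbud be mapped?**

Use Crabp2. This RA target stains the tailbud clearly, increases with added RA, and decreases in most specimens when RA production or reception is blocked.

Stage and fix embryos between HH19 and HH26, hybridise them with the Crabp2 probe, and record which structures stain. Expect mesoderm progenitors at HH19-22, with staining reaching the neural part of the chordoneural hinge by HH24 and a few distal notochord cells by HH26. Report the last two as sites of expression, because their individual dependence on RA is not established. Present the result as a qualitative map, without converting intensity to concentration.

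**3. What must be added when the survey moves to another stage or tissue?**

The disagreement between the genes is known in the late chick tailbud and may or may not hold elsewhere, so test the readout in each new tissue:

- Dissect matched explants and divide them into two groups.
- Culture one group with RAR and RXR antagonists. For chick tailbud explants, LG100815 and LG101208 work when combined at 5 µM in the medium.
- Culture the other group with vehicle.
- Start with a 24-hour exposure.
- Fix both groups, stain them in parallel for Crabp2, and compare corresponding regions.

Wherever the antagonists reduce Crabp2, score the tissue as having active RA signalling, however faint its usual RARβ stain.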